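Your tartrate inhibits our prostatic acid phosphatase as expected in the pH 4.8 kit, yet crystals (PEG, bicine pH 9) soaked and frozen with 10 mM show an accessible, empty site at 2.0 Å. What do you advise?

I would move the crystals to about pH 5 and soak again there. The likeliest problem is the four pH units between assay and crystal. Tartrate binds this enzyme well in acid but much more weakly at alkaline pH, where the active site histidines and catalytic aspartate lose the protons that favour binding an anion. Even 10 mM can then leave an open site empty.

Make a stabilising solution with your usual components, the PEG raised by 2 to 5 percentage points, and 100 mM acetate at pH 5.0 replacing bicine. Try one crystal directly, and step others through HEPES at pH 8 and 7 and MES at pH 6, allowing five to ten minutes each. Finish with 30 to 60 minutes in 20 to 50 mM sodium L-(+)-tartrate, checking that you have this inhibitory isomer. Measure the pH after everything is added, and keep both the pH and tartrate the same in the cryoprotectant, since returning to bicine could quickly undo the soak.

The quickest check is to measure inhibition at pH 5, 6, 7 and as high as activity remains measurable, using your own buffers and a control without tartrate at each pH. A steep loss of potency supports this explanation and shows how far down you need to go. Also test your PEG and cryoprotectant at pH 5 for interference. If tartrate was missing from the original cryoprotectant, washout is the next suspect, because such a small ligand can leave in seconds. Keep phosphate out throughout, as it competes for the site.

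If the crystals crack, try smaller steps, stop at pH 5.5 to 6 with 100 mM tartrate, or lightly crosslink them with glutaraldehyde vapour before transfer. Failing that, cocrystallise with 10 to 20 mM tartrate in a PEG screen at pH 4.5 to 6, seeding from your present crystals. Collect a tartrate-free crystal at the final pH too, so you can separate the effects of binding from those of acidification.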